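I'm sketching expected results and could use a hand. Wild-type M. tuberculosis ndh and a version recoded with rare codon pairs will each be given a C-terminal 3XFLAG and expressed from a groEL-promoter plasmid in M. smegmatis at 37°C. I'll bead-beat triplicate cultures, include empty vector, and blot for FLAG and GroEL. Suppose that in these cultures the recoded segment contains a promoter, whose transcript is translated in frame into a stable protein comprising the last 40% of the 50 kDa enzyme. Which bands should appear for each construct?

The tag's position is what counts: an in-frame product from an internal promoter retains the C-terminus, so it carries FLAG. Forty percent of 50 kDa is 20 kDa, and 3XFLAG adds about 3 kDa.

M. smegmatis might use a promoter or start codon differently from M. tuberculosis, but that would matter only for a claim about the native species. You have specified that the product is made and stable in these cultures, so the prediction is unaffected.

For wild-type ndh, draw one FLAG band at roughly 53 kDa. For recoded ndh, draw two, the full-length protein at roughly 53 kDa and the shorter product at roughly 23 kDa. The upper band remains because the groEL promoter still drives the whole gene. It may be fainter if recoding reduces expression, although your assumptions do not fix the relative intensities. The empty vector should have no specific FLAG band.

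GroEL should appear at about 60 kDa with similar intensity in every lane, and each pattern should repeat across the triplicates.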